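Yellow pigment appears where thin fungal growth faces a certain bacterium across an agar plate. Dense growth barely colours, possibly because the inducer is divided among more cells, so an observer may wrongly decide that the signal cannot travel.

In transcript assembly, a correct sequence can receive the lowest quality score because a longer sequence is awarded all its supporting reads. The transcript case shows, and the fungal case suggests, that being deprived can look like being defective.

**Exercise**

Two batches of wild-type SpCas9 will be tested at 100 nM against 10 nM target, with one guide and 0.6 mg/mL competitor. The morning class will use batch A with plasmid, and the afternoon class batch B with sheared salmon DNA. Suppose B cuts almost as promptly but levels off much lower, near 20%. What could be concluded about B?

**Solution**

The rival changes along with the thing being judged. A stronger rival leaves less of any shared resource, depressing the readout. Here the target probably goes short of Cas9, as the sequence does of reads and the cell possibly does of inducer, so a sound batch could be discarded.

Nothing can yet be held against B. Sheared genomic DNA inhibits far more than equal plasmid mass, and, for unresolved reasons, mainly reduces wild-type amplitude. PAM-relaxed variants give no detectable product at this dose.

Measure each batch's active fraction from a competitor-free endpoint with equimolar enzyme and target. Then titrate each DNA separately from zero through 0.01, 0.05 and 0.2 to 0.6 mg/mL, reporting both rate and unnormalized amplitude.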